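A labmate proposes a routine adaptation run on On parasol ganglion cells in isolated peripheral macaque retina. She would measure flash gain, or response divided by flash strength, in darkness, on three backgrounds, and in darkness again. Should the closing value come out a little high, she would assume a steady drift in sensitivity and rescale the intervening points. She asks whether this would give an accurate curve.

Rescaling could distort a sound curve. In this preparation, dark gain starts just under the peak and moves closer after background exposure, so a small rise need not mean drift.

She should bracket the backgrounds with measurements near 0.05 photoisomerizations per rod per second, where gain repeats reliably. In fresh tissue, she should also compare dark responses at two fixed strengths across a run-length dark wait, then across the backgrounds. If only darkness shifts beyond trial variability, and only after light, the first remedy to test is normalizing to dark data collected beforehand, without rescaling.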